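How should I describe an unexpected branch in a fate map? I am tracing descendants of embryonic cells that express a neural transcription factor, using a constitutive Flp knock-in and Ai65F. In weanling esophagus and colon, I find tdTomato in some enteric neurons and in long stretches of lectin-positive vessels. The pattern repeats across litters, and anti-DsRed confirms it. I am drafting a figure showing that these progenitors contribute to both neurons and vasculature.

Leave the vascular branch out until you have seen esophagus and colon from weanlings that inherited Ai65F without the driver. This reporter can turn on unaided in digestive tract, tracheal and bladder vessels, making background the likeliest explanation. The protein is real, so it passes your antibody test and can reappear in each litter.

Use the same reporter copy number, staining protocol and exposure, then compare neurons with neurons and vessels with vessels in each organ. Any population that is red in both groups cannot be assigned to your lineage from this label. If only driver-positive animals have red vessels, current or earlier expression becomes worth testing. That outcome is possible, as the background has been described only qualitatively and remains unexplained.

Be equally careful about assigning unlabeled neurons a different origin. A driver can mark one tissue efficiently and skip most expressing cells elsewhere. At a stage when the gene is active, measure the share of transcript-positive cells carrying tdTomato in each tissue, allowing time for the protein to accumulate.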